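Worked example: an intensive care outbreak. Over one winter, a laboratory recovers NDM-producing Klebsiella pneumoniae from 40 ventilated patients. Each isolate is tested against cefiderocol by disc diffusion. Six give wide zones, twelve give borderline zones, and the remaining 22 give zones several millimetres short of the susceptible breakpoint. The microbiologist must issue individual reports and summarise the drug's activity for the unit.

Customary practice retests only the twelve zones in the area of technical uncertainty, but the 22 smaller ones may also be falsely resistant. Discs can understate cefiderocol activity against NDM producers so badly that most such isolates prove susceptible. Hold all 34 reports and determine MICs by iron-depleted broth microdilution, taking ≤2 mg/L as susceptible, subject to current breakpoints. Add the confirmed susceptible isolates to the original six and divide by 40. Supporting evidence is limited, so small zones should be trusted alone only after a local comparison with MICs justifies it.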